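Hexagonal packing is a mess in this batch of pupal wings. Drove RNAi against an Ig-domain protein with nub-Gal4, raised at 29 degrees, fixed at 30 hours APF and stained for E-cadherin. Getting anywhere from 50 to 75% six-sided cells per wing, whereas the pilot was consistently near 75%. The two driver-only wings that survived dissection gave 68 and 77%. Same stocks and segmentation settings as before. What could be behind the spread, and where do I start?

I'd suspect staging first. Packing improves steeply in the hours before hair formation, and development runs faster at 29 degrees, so 30 hours there can put you beyond the peak, when outlines become harder to segment. Two controls can't tell you whether the spread is specific to the RNAi.

Start with the slides you have:

1. Check age against hexagon percentage, using wing shape, hinge contraction and hairs if visible. If the low scorers look younger or older, collect white prepupae within one hour and log the temperature beside the vials.
2. Look for damage and sampling differences, especially given the dissection losses. Overlay the segmentation on the three best and worst wings, since folds and weak staining create false neighbors even with unchanged settings. Remeasure one matched intervein region, away from veins.
3. Consider variable knockdown if clean, matched wings still differ. Stain for the protein if you can, separate the sexes and exclude balancer siblings.

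For the repeat, aim for ten wings per genotype from separate pupae at both 26 and 30 hours, adding phalloidin to stage by prehairs. Fixing the opened pupae before peeling the wing cuticle should save more controls. If the spread persists, use en-Gal4 or hh-Gal4, so each wing's anterior provides an age-matched reference, and compare that difference with driver-only wings.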